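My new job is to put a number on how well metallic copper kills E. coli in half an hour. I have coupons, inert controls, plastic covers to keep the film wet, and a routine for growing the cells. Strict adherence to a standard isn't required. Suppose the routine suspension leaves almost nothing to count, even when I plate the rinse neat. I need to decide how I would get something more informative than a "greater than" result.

I could shorten the contact, but that changes the kill I'm meant to measure. Adding cells makes more sense. My instinct says they would mop up the copper and protect each other, yet in this wet-film system the 30-minute log reduction doesn't detectably slip between about 10^5 and 10^9 cfu/mL. With the same fraction surviving, more going in means more to count.

The real trap is how I obtain them. Broth-grown cells die less readily on copper than agar-grown ones, so I'll scale up my existing routine and aim for 2 × 10^8 cfu/mL.

Since density results are mixed across labs, I want my own check. I'll take both densities from each replicate culture and run them next to each other, with matching inert coupons, for one time that's short enough to count both. For each I'll take log10(control count / copper count). A shift bigger than my replicate scatter would tell me density matters here. Barring that, I'm going with the dense suspension for the half-hour measurement and noting the modification.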